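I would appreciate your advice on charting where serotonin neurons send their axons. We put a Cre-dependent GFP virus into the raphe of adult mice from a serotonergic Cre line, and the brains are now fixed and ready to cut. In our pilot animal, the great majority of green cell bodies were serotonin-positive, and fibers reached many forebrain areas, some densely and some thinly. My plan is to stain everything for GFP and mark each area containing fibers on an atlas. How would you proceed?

Confirm that the GFP axons themselves contain serotonin or its transporter, SERT, before marking any area. Both FLEX and lox-stop-lox viruses can express without Cre, and even a good-looking injection can send out non-serotonergic labeled axons. Their share may be around one in a hundred to one in ten, which probably matters most in your thinly labeled areas. That estimate is less certain for FLEX, so measure your own preparation as follows.

1. When you cut, save one series covering the raphe and all targets for triple fluorescence.
2. Give it 48 hours at 4°C in chicken anti-GFP (1:1,000), goat anti-SERT (1:5,000) and rabbit anti-serotonin (1:5,000), diluted in PBS with 0.2% gelatin and 0.25% Triton. Wash, then add spectrally distinct donkey secondaries (1:200) for two hours at room temperature. Adjust the dilutions until fine serotonin fibers stand out.
3. Develop the neighboring series for GFP with nickel-enhanced DAB to find faint projections. Winding, beaded axons suggest a terminal field, while straight, smooth ones are passing through.
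4. Image every candidate in the fluorescent series as a confocal stack, using a 63×/1.4 lens and one Airy unit. SERT or serotonin must track the green fiber from plane to plane, because unrelated axons often cross.
5. Put only confirmed fields on your atlas. For each area in each mouse, report colabeled GFP length divided by all GFP length.
6. List GFP-only fibers separately as unconfirmed, since some may be weakly stained serotonin axons. Nearby GFP-negative serotonin fibers at the same depth will tell you whether the staining worked.
7. Examine those areas in injected Cre-negative mice. This reveals leak, although it cannot identify any individual axon in your experimental animals.
8. Name the source from the positions of labeled cell bodies. Co-injected beads underestimate viral spread, and varicosity shape is an unreliable guide to origin.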